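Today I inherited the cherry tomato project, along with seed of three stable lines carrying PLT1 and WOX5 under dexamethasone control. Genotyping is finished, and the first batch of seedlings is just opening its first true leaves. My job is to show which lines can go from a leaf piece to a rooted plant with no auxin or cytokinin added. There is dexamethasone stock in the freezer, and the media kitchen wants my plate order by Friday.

My first instinct is to order plates with 10 µM dexamethasone in them. In tomato, though, that would buy me a month of apparent success: leaves carpeted with globular structures, all stuck short of the cotyledonary stage. Perhaps they compete, or perhaps expression runs too high. Either way, I could wrongly write off all three lines.

So most of my order will be plates with no dexamethasone and no hormones. The inducer will come from a bead on top of each leaf, which should give a smaller crop of embryos capable of becoming plants.

This is my working sequence.

1. I'll gel 10 µl droplets of sterile 1.6% alginate in an excess of 1% calcium chloride.
2. I'll leave them for longer than an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES, adjusted to pH 5.8.
3. I'll transfer them to a generous volume of the same liquid with 10 µM dexamethasone. Two hours is my guess.
4. I'll plate the young leaves and rest one bead on each upper surface until embryos appear. That number and duration are guesses too.
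5. Around week four I'll look for embryos, then move them onto inducer-free medium as they develop cotyledons. I should expect shoots near week eleven.

If I see no response, I'll replace the beads with newly loaded ones. If I get a stalled cluster, I'll try lifting the bead earlier or reducing the concentration.

For each line, my records will show cotyledonary embryos and rooted plants per explant. Tallying globules would steer me toward the wrong treatment. Since the case for beads is qualitative, I'll also run solvent-only beads and order a few dexamethasone plates. Even if the beads do well, I can't credit position alone, as they lower the overall dose too.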